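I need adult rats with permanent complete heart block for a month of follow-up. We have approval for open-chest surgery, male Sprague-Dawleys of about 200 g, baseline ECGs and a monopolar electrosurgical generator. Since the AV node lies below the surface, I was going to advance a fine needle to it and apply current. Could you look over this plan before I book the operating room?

Leave the needle out. Once energized, it tends to stick and tear the heart on withdrawal, often causing fatal bleeding. Lasting block needs no puncture.

Polish a wire to a rounded tip about 0.8 mm across. Rest it on the myocardium between the aortic root and the adjacent fat pad, clear of the aorta, and coagulate at 20 W for 5 seconds. Avoid a 2 mm tip, which usually touches the aorta and kills the rat. Results differ between labs, so pilot this, counting four-week block among all operated animals.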